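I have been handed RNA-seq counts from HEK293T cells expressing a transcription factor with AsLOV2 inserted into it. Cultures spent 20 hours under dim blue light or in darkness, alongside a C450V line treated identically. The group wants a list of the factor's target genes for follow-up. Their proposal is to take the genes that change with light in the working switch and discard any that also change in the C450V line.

That filter could discard our best targets. C450V cannot form the flavin adduct, yet overnight it can still switch around twentyfold when the parent switches over a hundredfold. I will request a Q513L line, which should interrupt the relay to the Jα helix, and meanwhile filter against cells whose factor lacks AsLOV2. Reports differ between labs, so I will check Q513L under our 20-hour exposure. A known target must give a background-subtracted dark/light ratio near one, at the parent's dark expression level, before I trust that line.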